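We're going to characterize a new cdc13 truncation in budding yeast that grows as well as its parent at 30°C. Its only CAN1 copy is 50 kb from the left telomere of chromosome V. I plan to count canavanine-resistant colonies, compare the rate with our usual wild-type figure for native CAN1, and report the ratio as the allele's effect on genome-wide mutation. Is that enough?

Resistant colonies arise from mutations at CAN1, so they report on that location. Poor capping can expose long, hypermutable single-stranded DNA despite healthy growth. In cdc13-707fs at 30°C, it reaches about 70 kb along your arm, raising rates roughly fourfold at 50 kb, with no rise just beyond 90 kb. Your allele may differ, so measure mutant and wild type together, both with CAN1 at 50 kb and grown at 30°C. If the rate rises, repeat farther inward. Read a fading increase as support for a telomeric source, and a flat one as suggesting a general mutator.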